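Read hastily, a sequencing profile with few Carnobacterium reads says that the bacterium is rare in the food. But primers for the marker gene gyrB also copy a related gene, parE, which supplies most of this organism's reads. Filter those out as off-target, and its apparent abundance collapses.

A faint protein band from a mutant worm can deceive too. Clearing a detergent-free extract by centrifugation removes membrane-bound protein, sometimes more in one genotype than another. A change of location then resembles a fall in amount. Both errors arise because the discarded share differs between the things compared.

**Worked case**

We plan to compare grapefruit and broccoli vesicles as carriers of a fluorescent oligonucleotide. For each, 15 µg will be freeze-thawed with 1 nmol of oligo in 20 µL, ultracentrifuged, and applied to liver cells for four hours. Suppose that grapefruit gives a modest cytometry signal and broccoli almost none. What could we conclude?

Equal inputs are being treated as equal doses, although a separation intervenes and need not spare both samples alike. The spin acts as the read filter or the clearing step, and the two vesicle types as the species or genotypes. Both carriers could be underrated, and broccoli vesicles might simply pellet worse. We could not conclude that they deliver less.

For mammalian vesicles at this scale, a single ultracentrifugation after loading can remove nearly all associated oligo signal. Poor recovery is the probable explanation. Whether plant vesicles suffer similarly should be checked for each type, by comparing fluorescence on latex capture beads before and after the spin.

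Without that assurance, use both mixtures whole, each in a final 250 µL. Keeping everything also keeps the unloaded oligo, so include wells with free oligo at the same 4 µM. Subtract their fluorescence from each result, and compare the two excesses.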